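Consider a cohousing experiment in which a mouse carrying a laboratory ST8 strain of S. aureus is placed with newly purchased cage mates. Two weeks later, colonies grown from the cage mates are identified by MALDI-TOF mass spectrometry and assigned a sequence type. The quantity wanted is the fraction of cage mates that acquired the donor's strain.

A cage mate yields ST8 by either of two routes. Let a be the fraction carrying the donor's strain, and r the fraction carrying only their own resident ST8. Neither test separates these, so the observed fraction is p = a + r. If residents exclude the newcomer, p can equal one while a is zero.

To recover a, first push r toward zero by screening every shipment's noses and feces and excluding carrier cages. Then compare spa types of several colonies per mouse with the donor strain, using whole genomes if residents share its type or baseline status is unknown.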